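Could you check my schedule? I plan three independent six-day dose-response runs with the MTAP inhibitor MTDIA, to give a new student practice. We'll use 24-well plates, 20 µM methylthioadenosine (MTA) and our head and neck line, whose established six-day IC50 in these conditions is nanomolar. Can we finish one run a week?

Yes, though a single early reading always makes me ask whether a slow response could pass for none. Sulfonamide-resistant E. coli, for instance, grow so slowly on the drug that plates scored at two days suggest there are none. With MTAP inhibitors, prostate lines can look unresponsive at six days yet reach nanomolar IC50s by day 12, so excluding a line takes about twelve days with MTA.

That mistake needs cells that respond after the deadline. Your only line is known to respond before it, in these very conditions. Keep the weekly schedule, refresh medium, inhibitor and MTA every 48 hours, and divide day-6 counts by MTA-only controls. Report each IC50 with its duration and MTA concentration.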